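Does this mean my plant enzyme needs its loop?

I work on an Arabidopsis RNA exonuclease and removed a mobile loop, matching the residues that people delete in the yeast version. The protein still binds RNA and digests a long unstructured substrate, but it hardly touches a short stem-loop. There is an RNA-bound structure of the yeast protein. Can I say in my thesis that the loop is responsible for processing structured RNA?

Not yet. Borrowed endpoints can remove an RNA-positioning residue at the hinge, and neither binding nor digestion of an easy substrate excludes that. Find the contacts near each endpoint in the yeast structure. Make an interior deletion that keeps them, your present deletion with just the suspect restored, and an alanine mutant of that suspect in full-length protein. Titrate each a thousandfold against wild type on the stem-loop. If the first two work and the last struggles, blame the hinge. If the interior deletion folds but stays weak, the body probably contributes.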